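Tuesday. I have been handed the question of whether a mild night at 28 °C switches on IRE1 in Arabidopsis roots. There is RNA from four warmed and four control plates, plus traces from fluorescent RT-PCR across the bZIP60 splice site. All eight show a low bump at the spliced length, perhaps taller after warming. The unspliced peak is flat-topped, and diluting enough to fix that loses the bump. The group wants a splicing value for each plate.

Entirely unspliced bZIP60 can give a small spliced-size PCR product, probably because of its double hairpin. My bumps could therefore repeat perfectly and still mean nothing. Water and no-RT tubes won't tell me, since neither holds amplifiable unspliced template.

So I need genomic DNA replicates above all, roughly matched for unspliced input, with the same primers, polymerase, cycling and capillary run. Whatever they give at that position gets subtracted.

I can't use percentages, because the saturated denominator would inflate them. I'll dilute in vitro transcribed spliced RNA, starting with about 1 to 1,000 copies, process it like the root RNA, and fit area against copies where the response is linear. Copies per microgram are then N × D / m − B, with N interpolated copies, D the cDNA dilution factor, m micrograms of RNA, and B the genomic background on that scale.

My cutoff will be three standard deviations above mean background. An IRE1 double mutant should correct to about zero, and DTT-treated roots should be clearly positive. Plates below the cutoff get "no splicing detected above background," which leaves weaker activity possible.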